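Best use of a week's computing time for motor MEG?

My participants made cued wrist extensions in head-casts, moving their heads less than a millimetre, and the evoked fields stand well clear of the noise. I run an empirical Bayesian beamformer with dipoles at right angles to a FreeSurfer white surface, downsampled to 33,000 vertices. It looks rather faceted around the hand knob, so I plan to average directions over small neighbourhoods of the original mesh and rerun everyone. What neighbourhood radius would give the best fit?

I wouldn't spend the week tuning a radius. At your mesh density, local averaging tilts white surface normals by only 10° or so, as does copying them from the original mesh. Even clean MEG is largely blind to tilts under about 15°. Both options also describe just one boundary, which cortical columns may cross obliquely.

Spend it on link vectors, which span the cortex and sit about 25° from your current directions.

FreeSurfer's white and pial vertices already correspond. Downsample the white surface by removing vertices, select those same indices from the pial surface, and reuse the triangles. Downsampling each independently would scramble the pairs. Leave each source at its white coordinate w, and give it the direction (p − w)/‖p − w‖, where p is the matching pial coordinate. Then make fresh lead fields and run the beamformer on unchanged data.

The evidence behind this is modest, so see whose free energy rises by more than 3 and whose falls that much. Inspect the peaks too, as they can move around a centimetre. A better fit doesn't prove you have found the true column directions.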